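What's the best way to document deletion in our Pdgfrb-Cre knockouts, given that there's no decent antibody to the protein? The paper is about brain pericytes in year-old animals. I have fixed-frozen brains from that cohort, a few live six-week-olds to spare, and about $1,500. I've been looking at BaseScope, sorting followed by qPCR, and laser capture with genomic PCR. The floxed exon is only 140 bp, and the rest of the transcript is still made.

Use BaseScope on the year-old brains. Recombination can accumulate with age, so six-week-olds may misrepresent both its extent and its specificity.

1. Ask ACD for a probe confined to the floxed exon, since 140 bp is enough. Get a quote first, as duplex reagents could stretch your budget.
2. Pair it with Pdgfrb on 10 to 15 µm sections from at least three mice per genotype, after piloting positive and negative control probes.
3. Score about 100 capillary pericytes per mouse blind, against floxed controls on the same slide, because short probes miss some transcripts. Score smooth muscle, fibroblasts and neural cells too, as this Cre isn't pericyte-specific.

If control signal is too sparse, use laser capture and genomic PCR on the same brains, accepting some endothelial contamination.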